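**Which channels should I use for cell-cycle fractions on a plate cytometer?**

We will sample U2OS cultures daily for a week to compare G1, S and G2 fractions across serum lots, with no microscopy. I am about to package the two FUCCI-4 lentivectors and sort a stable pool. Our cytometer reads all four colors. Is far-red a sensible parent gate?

Cut H1-Maroon1 out of the SLBP plasmid before making virus, and select each vector with a different antibiotic. Gating on far-red favors a histone fusion whose stable expression can slow U2OS, potentially shifting phase fractions on any instrument. The three remaining colors separate G1, S and G2. When sorting or counting, keep Geminin-low cells with extreme Cdt1 and SLBP outside your G1 gate, as they are commonly resting or senescent. The growth penalty has little published evidence behind it, so count your pool alongside untransduced cells and verify fractions with a DNA stain.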